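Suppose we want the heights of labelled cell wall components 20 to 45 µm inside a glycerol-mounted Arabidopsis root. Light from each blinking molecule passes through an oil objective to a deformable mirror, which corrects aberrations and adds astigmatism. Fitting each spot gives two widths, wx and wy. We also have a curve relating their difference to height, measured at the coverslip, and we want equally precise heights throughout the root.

Increase astigmatism with depth to hold the calibration slope constant. Near focus, wx − wy ≈ kz, so height uncertainty is σz ≈ σ(wx − wy)/|k|. Index mismatch adds a path error proportional to depth, and its uncorrected higher orders shrink k. Using the coverslip slope k₀ therefore returns the compressed height zk/k₀. Recalibrating corrects the scale but leaves σz inflated, so k itself must be restored.

Simulate refocused spots at each depth, subtracting only the modes your mirror corrects. Find the astigmatism amplitude whose fitted widths reproduce the coverslip curve, and apply it after correction.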